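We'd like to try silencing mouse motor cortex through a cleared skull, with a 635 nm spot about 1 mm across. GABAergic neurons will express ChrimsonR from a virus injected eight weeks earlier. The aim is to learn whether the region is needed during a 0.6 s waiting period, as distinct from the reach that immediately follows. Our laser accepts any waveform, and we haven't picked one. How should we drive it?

You need an intervention that switches off promptly, and you are producing it indirectly, by making one set of cells inhibit the rest. In that arrangement the whole circuit may recover far more slowly than its parts, so a waveform calculated from channel and synaptic decay can be much too intense. What sustains the suppression is unknown.

For you, any excess would land on the reach. A clumsy movement made with a half-silenced cortex would then pass for evidence about waiting.

With implanted fibers, ChrimsonR-driven GABAergic neurons can fully silence motor cortex at only about 10 Hz, using 2 ms pulses at 2 mW, and faster trains can inhibit it into the next epoch. I suspect the same risk through the skull, but those numbers may not transfer, especially the power. Record in awake mice at eight weeks, illuminating exactly as you will in the task. Find a power that suppresses the deep layers, then compare 0.6 s trains of 2 ms pulses at 5, 10, 20 and 40 Hz. Go up if spikes return between pulses and down if the silence lingers. Adopt the lowest rate giving nearly complete suppression with prompt recovery, and adjust power and pulse width if none does both.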